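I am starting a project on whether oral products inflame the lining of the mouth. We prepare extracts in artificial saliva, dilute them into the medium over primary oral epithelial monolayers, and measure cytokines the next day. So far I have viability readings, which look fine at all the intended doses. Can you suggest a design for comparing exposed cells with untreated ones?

Begin by testing saliva that contains no product. Even protein-free recipes at 5–20% v/v can drive a dose-dependent IL-8 increase of up to about 15-fold in fully viable monolayers. An untreated comparison would charge that increase to your product.

1. Run blank saliva at 1, 2.5, 5, 10 and 20% beside medium alone, measuring every planned endpoint. Effects differ among recipes, cytokines and cell types.
2. Divide each blank result by the medium result. Keep the highest percentage inside a tolerance fixed beforehand from control variability.
3. If nothing passes, extract in medium or change models. Full-thickness tissue with saliva containing mucin and enzymes is preferable where feasible. Tissues show no consistent IL-8 rise, but need their own blanks because other markers can shift.
4. Keep total saliva equal across doses, and divide each extract result by its matched blank. Report concentrations and the blank's effect as well.

Evidence for the size of these effects is limited, so repeat with other donors. Also confirm that a known inflammatory stimulus remains detectable in your chosen vehicle.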